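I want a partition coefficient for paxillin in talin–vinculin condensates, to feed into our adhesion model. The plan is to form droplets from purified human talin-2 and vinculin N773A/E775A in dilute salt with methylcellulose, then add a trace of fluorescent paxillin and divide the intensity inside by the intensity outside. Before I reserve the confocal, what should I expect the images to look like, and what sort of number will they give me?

I will probably get a uniform field and no number at all. The ratio needs a dense phase, and my starting mixture is unlikely to make one. Vinculin is clamped shut at two head–tail contacts, of which N773A/E775A targets one. With no other activator, talin-2 condenses under these conditions with doubly released vinculin, but stays dispersed with singly released protein, wild type or D1. An even paxillin signal would therefore tell me nothing about its preference for condensates.

So I need K944Q, R945Q and K1061Q as well, in full-length vinculin. That should give me micrometre-scale droplets about an hour after diluting the premixed proteins at room temperature. I will confirm them with labelled talin before any paxillin goes in, comparing both mutants at three concentrations and equal salt. Wild type and the five-mutation protein with A50I added should stay clear.

Paxillin's enrichment is something I will have to measure rather than predict. I am postponing the confocal booking until the five-mutation protein is ready, and will take the ratios from its droplets.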